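A silica bead 25 nanometres wide is much smaller than the spot it makes in a typical super-resolution image. Several beads inside a cell can therefore share one spot, and a tally of spots understates uptake.

At hyperexcitable fly synapses, the crowding is in time. Several transmitter vesicles probably release together, producing a potential that is mistaken for one oversized vesicle's effect. Both measurements bundle neighbours into an apparent individual.

**Worked case**

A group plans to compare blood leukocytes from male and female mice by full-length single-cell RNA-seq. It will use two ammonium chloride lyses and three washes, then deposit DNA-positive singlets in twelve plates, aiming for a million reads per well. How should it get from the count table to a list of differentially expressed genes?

The bundle in this case is the sorted droplet, which may contain a small, anucleate red cell beside the leukocyte. The leukocyte would be assigned its neighbour's globin and a reduced share of its own transcripts, potentially creating spurious sex differences. Unlike an extra bead or vesicle, though, this neighbour is recognisable by its contents.

Haemoglobin RNA can persist through such preparation in about 40% of quality-filtered wells, in tiers that probably represent co-sorted cells. Deleting them all would be costly. After routine filtering, average log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and separate tiers at the distribution's troughs. Keep unambiguous leukocytes with adequate remaining depth, and test for sex differences with tier as a covariate.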